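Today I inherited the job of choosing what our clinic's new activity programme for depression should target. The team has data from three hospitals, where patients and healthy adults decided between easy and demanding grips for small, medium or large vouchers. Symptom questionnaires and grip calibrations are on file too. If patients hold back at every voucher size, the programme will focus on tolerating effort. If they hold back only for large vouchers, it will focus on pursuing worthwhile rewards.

I should count the people in each group who took the demanding grip every time, and compare the groups with and without them, before recommending either target. They can be some three times as prevalent in patients, enough to suggest unusual willingness for small vouchers and bury a large-voucher deficit among everyone else. I might then reject the very target that fits most patients.

The arithmetic shows why. The observed rate equals p + (1 − p)f, with p the always-hard fraction and f everyone else's rate. If p were 0.25, an f of 0.2 would appear as 0.4. My instinct is to leave this to a mixed model, but bell-shaped random effects can be a poor match for a separate cluster.

I'll commit to this sequence before opening the files, with the full sample as primary.

1. I'll graph each person's hard-choice proportion by voucher size, labelling always-hard and always-easy cases separately.
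2. I'll tabulate both by group and use Fisher's exact test.
3. I'll fit a mixed logistic regression with group, reward, their interaction, age, sex, hospital, and participant intercepts and slopes, then repeat it without the labelled cases.
4. For both versions, I'll give group differences and confidence intervals at each voucher size and for large minus small.
5. I'll see whether labelled cases differ in symptoms or calibrated force, adjusting for diagnosis.
6. I'll check in both samples whether symptoms, especially anhedonia, track large-voucher choices.

Results differ between laboratories, so our counts may prove low and even, in which case little should change. If the versions conflict, the team gets two findings: the rate of unvarying choice in each group, and the pattern among flexible choosers. I'll explain that excluding on the outcome can itself push the patient mean down. Nor will I call the always-hard patients highly motivated, because nobody knows why they respond that way.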